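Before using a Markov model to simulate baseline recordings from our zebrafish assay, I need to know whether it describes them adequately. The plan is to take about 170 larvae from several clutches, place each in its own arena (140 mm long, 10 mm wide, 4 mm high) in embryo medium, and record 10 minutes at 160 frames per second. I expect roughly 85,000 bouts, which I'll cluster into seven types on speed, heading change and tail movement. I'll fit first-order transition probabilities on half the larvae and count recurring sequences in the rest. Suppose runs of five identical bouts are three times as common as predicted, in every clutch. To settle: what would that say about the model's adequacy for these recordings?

A first-order model fitted to pooled larvae assumes that the next bout depends only on the current one, with the same probabilities for every animal throughout the recording. It should reproduce the frequency of identical pairs almost automatically, so longer runs are a real test. Extending a pair to five bouts takes three more repeats, and a threefold excess means each is roughly 1.4 times as likely as predicted. With about 42,500 held-out bouts and agreement in every clutch, chance is a poor explanation unless the runs involve only a very rare type.

One risk is that the processing creates the runs, for example by splitting one swim into several similarly labelled bouts. At 160 frames per second, however, a bout spans tens of frames, and the expected rate of about 0.8 bouts per second is ordinary and leaves clear pauses. Occasional splitting would mainly add pairs, which the fitted probabilities would largely absorb. Tripling runs of five would take sustained tracking errors, which are unlikely and would be obvious in a few tail traces.

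Another is that the excess could arise without any memory of earlier bouts. Larvae may differ in their preferred bout types, drift in arousal, or repeat forward swims along the narrow channel. These effects could plausibly supply the whole excess, and they would recur in every clutch. Yet each is a feature of the recordings that the pooled model omits, so they affect the explanation for the mismatch without removing it.

The result would therefore show that the fitted first-order model is inadequate for the sequence structure of these recordings. Its simulations could match bout frequencies and pairwise transitions while producing only about a third of the observed runs of five. Larva-specific, position-dependent, hidden-state or higher-order models would be reasonable replacements, judged by the same held-out run counts.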